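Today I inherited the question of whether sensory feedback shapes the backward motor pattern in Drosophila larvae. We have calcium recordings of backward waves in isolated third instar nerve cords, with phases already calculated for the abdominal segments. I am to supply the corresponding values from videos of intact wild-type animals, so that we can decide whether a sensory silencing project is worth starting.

Most people would film for longer and tap the head now and then. But reversing takes up under 1% of a larva's time, and a tap is over at once. I would collect fragments too short for a dependable phase estimate.

What I need is continuous stimulation. I'll separate a single filament from dental floss, tie it around the thorax just tightly enough to indent the body, and keep it on throughout filming. I can then expect 3–10 backward waves at a stretch. Tension and success rate are poorly documented, so a pilot comes first.

From ventral movies, I'll take straight runs of three or more waves and measure A1–A7 lengths between denticle bands. Multitaper coherence with A7 at its dominant frequency will give the phases. I'll compare these with our cord data as fractions of a cycle, since the periods may differ.

I expect about a tenth of a cycle per segment in both preparations. Support for that similarity is limited, so I'll put a confidence interval on our own difference. Even matching phases would leave open whether feedback sets speed.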